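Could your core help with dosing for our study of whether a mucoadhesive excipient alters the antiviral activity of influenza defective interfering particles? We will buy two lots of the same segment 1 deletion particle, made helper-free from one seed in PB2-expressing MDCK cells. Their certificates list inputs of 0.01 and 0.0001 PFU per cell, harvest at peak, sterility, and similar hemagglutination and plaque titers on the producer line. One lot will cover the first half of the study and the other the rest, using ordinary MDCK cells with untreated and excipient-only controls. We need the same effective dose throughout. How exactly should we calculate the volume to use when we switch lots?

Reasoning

The obvious calculation scales volume by the ratio of plaque titers. That works only if each plaque-forming unit comes with the same antiviral activity in both lots. A common seed and producer line make differences in the intended deletion unlikely, helper-free production makes infectious helper virus a small concern, and the sterility results address microbial contamination.

The hundredfold difference in input is harder to dismiss. In PB2-expressing cells, these particles replicate like an ordinary virus and can accumulate further defective genomes of their own. Input changes the number of growth cycles and the extent of coinfection, so it can alter the share of particles that interfere but cannot form plaques. It can also change how long particles sit in warm medium, and how much interferon or other cellular material accumulates before harvest.

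Hemagglutination measures bulk particles coarsely, while plaques count only those able to propagate in the producer line. Neither measures suppression of a challenge virus in ordinary MDCK cells. Similar certificates could therefore conceal a meaningful potency difference, although its size and direction are uncertain. Untreated and excipient-only controls would not correct it, since neither contains the particles.

The switch should be based on measured interfering activity. Before the study begins, test both lots side by side in twofold dilutions on ordinary MDCK cells, without excipient, using the study's challenge dose, cell density and timing. Over three independent runs, estimate the volume of each lot that gives the same reduction in infectious yield, choosing a point on the steep part of the curves near the intended effect.

The new volume equals the old volume multiplied by the equally effective volume of lot two divided by that of lot one. If 10 µl of lot one matches 25 µl of lot two, multiply by 2.5, keeping total well volume constant. If the curves are not parallel, match them directly at the working dose.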